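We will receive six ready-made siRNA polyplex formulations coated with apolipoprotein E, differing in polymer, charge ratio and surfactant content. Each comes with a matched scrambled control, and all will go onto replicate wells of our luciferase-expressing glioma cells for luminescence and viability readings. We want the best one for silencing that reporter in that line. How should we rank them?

Toxicity can mimic silencing, but your scrambled controls and viability readings cover that. A subtler risk in choosing carriers is rewarding a sign of promise that survives the loss of function, much as fly nerve branches can keep growing while their synapses decay. Polyplexes precoated with polysorbate 80 can look normal and bind extra apolipoprotein yet never enter cells, which is why direct coating is preferred.

That error requires a stand-in for the outcome, and you have none. You will measure silencing itself for every candidate, so any that cannot enter will simply score badly.

Rank them in the ordinary way. Normalize luminescence to viability, calculate knockdown against each scrambled control, and take the strongest reproducible silencer that leaves the cells healthy.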